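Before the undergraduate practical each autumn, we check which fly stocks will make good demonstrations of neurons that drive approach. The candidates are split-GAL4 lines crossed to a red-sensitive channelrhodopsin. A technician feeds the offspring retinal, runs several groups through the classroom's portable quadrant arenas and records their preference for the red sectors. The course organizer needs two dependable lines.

1. Cross empty split-GAL4 to the same effector, because these offspring can approach red light without the target neurons being activated. Empty conventional GAL4 may miss this attraction.
2. Alternate control and candidate groups under identical rearing, retinal and lighting. The attraction is sparsely documented, so its size in our arenas needs measuring.
3. Calculate mean candidate preference minus mean control preference, with confidence intervals across groups adjusted for multiple candidates, to remove the shared attraction.
4. Choose reliably positive differences. With attracted controls, a positive raw score may demonstrate nothing, and zero may reflect avoidance.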